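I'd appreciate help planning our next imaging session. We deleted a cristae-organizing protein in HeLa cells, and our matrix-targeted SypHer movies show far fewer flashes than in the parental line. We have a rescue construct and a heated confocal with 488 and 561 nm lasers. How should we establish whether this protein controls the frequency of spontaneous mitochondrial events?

Flashes arise when a transient loss of membrane potential is accompanied by matrix alkalinization. Their frequency is the depolarization rate multiplied by the share of depolarizations that flash, known as coupling. Your knockout could have lost either, so the essential change is to find events by voltage.

1. Load 4 nM TMRM as a starting concentration. In every cell, acquire SypHer at 488 nm and TMRM at 561 nm concurrently, at least once a second, at 37°C. Both lines need polarized mitochondria, adequate TMRM signal and enough SypHer range.

2. Hide SypHer and mark sharp, reversible TMRM losses. There is no universal threshold, so derive yours from baseline noise. Score a synchronously depolarizing region once, then use SypHer to exclude focus drift.

3. Call an event coupled when SypHer in that region rises above noise within about one frame of onset. Recovery need not match, since potential can return later.

4. Calculate depolarizations per minute and coupled events divided by all depolarizations for each cell. An eventless cell has zero frequency and undefined coupling. Aim for 60–200 depolarizations per condition over at least three experiments.

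5. Compare the measures separately. Reduced frequency implicates initiation, whereas normal frequency with reduced coupling implicates the pH response.

6. Repeat both measurements with your rescue construct, allowing for partial recovery. Check cell health too, because apoptotic stress reduces coupling before cytochrome c is released.

Experience in other labs is mixed, so make sure your untreated parental cells show about 90% coupling or better before interpreting the knockout. If its coupling is low, conclude only that the pH response was usually undetectable. That does not establish a molecular cause, and fragmented mitochondria would not settle the matter, since cells unable to fuse them can still flash.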